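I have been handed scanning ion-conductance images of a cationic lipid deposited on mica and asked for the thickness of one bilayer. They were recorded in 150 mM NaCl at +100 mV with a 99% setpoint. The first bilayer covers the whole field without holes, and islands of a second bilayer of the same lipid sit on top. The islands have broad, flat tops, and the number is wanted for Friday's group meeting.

I will take the step from the first bilayer to the island tops and report it as it reads. That means levelling each image on the lower layer, plotting a height histogram and measuring the separation of its two peaks.

Is there any reason to distrust that number? The pipette hovers at a distance that depends on the charge beneath it, so an apparent step is the real step plus the standoff over the top minus the standoff over the bottom. If I were measuring this lipid against bare mica, those standoffs could differ by nanometres, and averaging opposite biases would not rescue me. I would need a modelled correction or atomic force microscopy.

But no mica is exposed here. Both levels present the same headgroups to the same solution, so the standoffs cancel. I need neither a second bias nor a simulation.

I will keep the island edges out of the histograms, repeat the measurement on several islands, and send the mean and spread, labelled as the step between stacked bilayers.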